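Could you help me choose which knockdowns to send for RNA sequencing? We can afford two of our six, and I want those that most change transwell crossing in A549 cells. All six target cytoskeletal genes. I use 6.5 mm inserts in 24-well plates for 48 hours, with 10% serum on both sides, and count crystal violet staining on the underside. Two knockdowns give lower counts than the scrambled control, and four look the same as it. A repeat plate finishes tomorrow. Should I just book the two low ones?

Keep tomorrow's lower wells and count the cells in them before you choose. Over two days with serum on both sides, cells can pass through the membrane, let go, and settle below. Cytoskeletal knockdowns may encourage this. Your two apparent hits could simply hold on poorly, while one of the other four could be sending extra cells across.

1. Confirm that serum was matched across groups. Lift the inserts gently and score the undersides as before.
2. Collect each well's lower medium, pellet it, and count the viable floating cells.
3. Fix the floors with 70% ethanol and wash gently twice with PBS. Count about eight random fields at 100×, or image the entire floor if cells are sparse or clumped.
4. Multiply mean cells per field by surface area divided by field area. Use 0.33 cm² for the membrane and 1.9 cm² for the floor. Adding raw field counts would underweight the floor about sixfold.
5. Tabulate underside cells as U and floor plus floating cells as D. Estimated crossing is U + D, and the share your stain missed is D/(U + D).
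6. Repeat with separate wells harvested at 24, 48, and 72 hours. Check viability, and include a run with mitomycin C, because division after crossing inflates totals. Try 0.15 to 0.3 µM initially, titrating to stop division without killing your cells.

Choose the two knockdowns that most reproducibly change U + D. A lower U with a steady total suggests weaker anchoring, whereas a steady U with a higher D means more cells accumulated beyond the membrane. If D is negligible throughout, your original ranking stands. Any claim about speed needs a separate test, such as wound closure.

If the first plate's wells were thrown away, that run tells you only about cells retained on the underside.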